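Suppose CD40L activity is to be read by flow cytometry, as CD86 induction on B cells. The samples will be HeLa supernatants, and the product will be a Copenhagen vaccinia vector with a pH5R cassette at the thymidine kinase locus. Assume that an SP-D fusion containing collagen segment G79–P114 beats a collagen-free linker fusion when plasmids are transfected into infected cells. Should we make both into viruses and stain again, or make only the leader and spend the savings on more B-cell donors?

Begin with what generates the fluorescence. Below saturation, the response above background depends roughly on the concentration of secreted fusion, C, multiplied by its activity per unit of protein, P. For collagen design A and linker design B:

Activity ratio ≈ (C of A / C of B) × (P of A / P of B).

After transfection, expression is similar, so the first factor is near one and the ranking mainly reflects potency. Carrying that ranking over to viruses assumes that the first factor stays put.

Here it does not. Recombinants encoding the 12-repeat segment yield less protein, for reasons still unsettled, and the deficit is large enough to leave their supernatants much less active than those of the linker virus. The difference is already in the medium before it reaches a B cell. Changing the detector cannot remove it, and extra donors cannot reveal the output of a virus that was never built.

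It follows that both factors must be captured in the final format. Make both recombinants, infect matched HeLa monolayers at a multiplicity of 0.1, and harvest at 48 hours. Immunoblot the medium, titrate it on B cells, and keep the virus giving more activity per volume.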